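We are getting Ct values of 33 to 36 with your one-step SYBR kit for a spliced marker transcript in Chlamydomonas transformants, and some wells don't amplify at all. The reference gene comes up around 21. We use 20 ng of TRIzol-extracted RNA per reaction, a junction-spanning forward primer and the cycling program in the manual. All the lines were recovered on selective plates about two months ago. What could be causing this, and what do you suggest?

Most likely there is very little marker transcript. Recovery on selective plates doesn't rule this out, since cells can need very little marker product to grow. Your reference Ct suggests the RNA and kit are working, while dropouts at Ct 33 to 36 are typical near the detection limit. Check the melt curves and no-template wells first, then work through these causes.

- Transgenes in Chlamydomonas are often weakly expressed or silenced, especially without continued selection. Restreak on selective plates, confirm the cassette by genomic PCR, and extract from mid-log cultures under selection. Try 100 ng of DNase-treated RNA, which should gain about 2.3 cycles.
- The signal may be primer dimer, particularly if it melts early or appears without template. Check the size on a gel and redesign if necessary.
- The junction primer may work poorly on this GC-rich target. Test a dilution series of synthetic spliced template, aiming for 90 to 110 percent efficiency, and try a 58 to 66°C annealing gradient or 3 percent DMSO.
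- Splicing may be inefficient. Run RT-PCR with primers flanking the intron, alongside a no-RT control. A larger, RT-dependent product indicates retention, in which case a more efficiently spliced intron may give a measurable signal.

If the standard amplifies well but samples remain late, switch to two-step RT-qPCR using 1 µg of RNA, ideally with a probe, or screen fresh transformants. Report inconsistent wells as below the quantification limit rather than assigning them Ct 40.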